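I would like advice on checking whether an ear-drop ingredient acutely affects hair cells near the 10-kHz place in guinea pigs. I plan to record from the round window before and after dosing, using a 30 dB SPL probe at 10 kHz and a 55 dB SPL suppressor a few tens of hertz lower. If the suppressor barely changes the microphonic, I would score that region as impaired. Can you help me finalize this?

Your two tones almost coincide, and in chinchilla round-window recordings that arrangement leaves a small residual even in healthy ears. The same could happen in guinea pigs, making normal hair cells look impaired. In chinchillas, a suppressor at 2.1 times a 4-kHz probe yields about 10 dB more signal, though your gain may differ.

Try a 10-kHz suppressor with a 4.76-kHz probe, at your planned levels and from separate speakers. Provisionally assign the result to 10 kHz, since dependence on the suppressor's place plausibly carries over to other mammals.

Before dosing, spend a few minutes on both spacings at several neighboring frequencies in two or three healthy ears. Calculate the residual by vector subtraction at the probe frequency, and noise from half the difference between repeats. Look for residuals more than 6 dB above noise.

If neither spacing passes, improve the electrode or averaging first, because a louder suppressor may blur the location. If just one passes reliably, take it, and if both do, take the wider. Then score each ear by its change from its own baseline.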